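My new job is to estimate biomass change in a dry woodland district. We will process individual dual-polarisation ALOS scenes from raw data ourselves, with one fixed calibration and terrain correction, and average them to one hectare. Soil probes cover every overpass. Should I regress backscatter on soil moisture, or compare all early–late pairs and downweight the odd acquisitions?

I'll be combining measurements made under different conditions and trusting a covariate to reconcile them. That can fail when earlier processing has loosened the link between covariate and signal. It is probably part of why stripes in the annual ALOS mosaics can survive moisture correction, making it worthwhile to screen their year pairs for outlying paths.

But nobody will have balanced my scenes against their neighbours. We start from raw data and apply a single calibration, so the physical response to wet ground reaches me intact. I'll take the regression. I'll fit backscatter against probe moisture at stable sites, adjust each scene to a common moisture level, convert to biomass and subtract.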